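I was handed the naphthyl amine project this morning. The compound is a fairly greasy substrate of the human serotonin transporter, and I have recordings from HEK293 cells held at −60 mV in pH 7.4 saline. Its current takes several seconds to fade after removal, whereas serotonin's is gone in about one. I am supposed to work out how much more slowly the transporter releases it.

Fitting those tails could just time the cell emptying, since neutral amine seeps in, escapes during washout and reactivates transporters. I'll start over with a pH 5.5 bath to cut loading. Some will still get in, so I'll jump from barely saturating substrate straight into 100 µM cocaine at that pH, within 100 ms, to stop rebinding. Serotonin gets identical treatment. The gap between their exponential decay rates could close completely, and only a surviving gap supports a slow transporter step. Experience elsewhere is mixed, so I'll check against buffer washes in my own cells.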